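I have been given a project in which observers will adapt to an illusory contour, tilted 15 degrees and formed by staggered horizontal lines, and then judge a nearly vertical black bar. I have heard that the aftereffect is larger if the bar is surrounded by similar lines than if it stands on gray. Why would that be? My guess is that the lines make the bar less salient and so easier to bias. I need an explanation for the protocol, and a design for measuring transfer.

The effect itself is dependable. Transfer to a black bar is greater among inducer-like lines than on gray of equal mean luminance. Changing the background also weakens aftereffects between two illusory contours, and between two faint bars.

My explanation is on weaker ground. For faint bars, reduced salience is not the cause, so I should not assume it for my display. One possibility is that background statistics alter neural tuning, leaving adaptation tied to its context, but that is unproven. I can design the experiment without settling the reason.

I will start with horizontal lines of the same width, spacing and luminance as my inducers, unstaggered so that they contain no contour. They will sit midway between the adaptor's line positions, with the bar on top. Equally luminous gray will be the comparison. I expect the lines to increase transfer while leaving it far below the bar-to-bar level.

To control for luminance and for lines crossing the bar, I will add a field of short horizontal segments and a field of short vertical segments, with equal total length. Neither will enter a central strip wide enough for the bar at all its test angles. Jittering their ends and positions will keep them from forming an edge or signaling tilt. The horizontal segments, being parallel to the inducers, should give more transfer. The vertical ones will still give some, so they cannot stand for zero.

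Each observer will be tested on all four backgrounds, with and without adaptation, in counterbalanced blocks. I will estimate the angle judged left and right equally often, then subtract each background's baseline from its adapted value. That cancels additive biases from the lines and lets me compare backgrounds directly within each person.

In the protocol I will drop the salience claim, mention context-dependent tuning as a possibility, and commit to reporting the matched result alongside the mismatched ones.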